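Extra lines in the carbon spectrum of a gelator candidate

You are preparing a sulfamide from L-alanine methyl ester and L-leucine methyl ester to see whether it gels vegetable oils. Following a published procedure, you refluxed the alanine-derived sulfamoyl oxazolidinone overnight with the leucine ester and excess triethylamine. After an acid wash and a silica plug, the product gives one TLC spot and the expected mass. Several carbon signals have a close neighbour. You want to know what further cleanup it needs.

Treat the sample as a possible diastereomer mixture. Prolonged heating with base can scramble the α-centres even under published conditions, probably by reversible deprotonation. For independent inverted fractions p and q, the unwanted share is p(1−q) + q(1−p), reaching half at full racemization. That isomer has the correct mass, survives acid washing and will probably pass through a plug with your product.

Check whether the paired lines belong to α, β and carbonyl carbons, allowing for some overlap. Then integrate resolved methoxy or NH proton signals, or use HPLC. LC-MS will distinguish symmetrical byproducts. If you have a mixture, remake the compound with heat and base kept apart.

1. Heat alanine methyl ester hydrochloride, about 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride for 24 hours between 60 °C and reflux. Add no base, and trap the acidic gases.
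2. Evaporate, stir with ether for an hour, filter and concentrate. Carry this sulfamoyl chloride straight on.
3. Dissolve it at about 0.14 M in dichloromethane with 1.1 equivalents of leucine methyl ester hydrochloride, and cool in ice.
4. Add triethylamine last, starting with 1.3 equivalents. Neutralizing all the acid takes about 2.1, so add more, cold, if conversion stalls.
5. Stir for 30 minutes at room temperature, wash with 1 M hydrochloric acid and brine, save a crude sample and chromatograph.
6. Measure both crude and purified ratios. Spike in a reference made from D-leucine ester to prove that your method separates the diastereomers. Enantiomeric purity requires chiral HPLC.

Evidence for the scrambling is limited to aspartate and glutamate derivatives, and its cause is untested, so your own measurements must decide. For analogues with electron-rich aromatic or sulfur-containing side chains, try a small batch first, because sulfuryl chloride can attack them.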